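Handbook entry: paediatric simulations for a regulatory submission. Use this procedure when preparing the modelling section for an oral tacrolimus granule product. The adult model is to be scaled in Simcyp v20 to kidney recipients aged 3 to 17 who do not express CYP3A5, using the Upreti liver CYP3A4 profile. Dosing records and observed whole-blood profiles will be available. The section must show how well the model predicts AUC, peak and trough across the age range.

Each observed profile reflects drug that has passed through the gut wall and then the liver, both of which metabolise tacrolimus. The simulation therefore uses a maturation curve, or ontogeny, for each organ. Selecting Upreti for the liver in v20 leaves the gut at the adult level by default. This pairing overpredicts AUC about twofold in children with kidney transplants, most in the youngest.

1. Set intestinal ontogeny explicitly, by copying the Upreti liver CYP3A4 parameters into the gut. This step matters most. When the gut wall metabolises most of a dose, exposure varies almost inversely with its enzyme activity, and the change removes most of the AUC bias and its trend with age.
2. Run a second simulation with a flat gut, keeping the liver curve and every other input fixed. Any difference then belongs to the gut setting.
3. Compare AUC, peak and trough from both runs with the observed values, plotted against age. Results differ between labs, so the submission needs this check on our own data.
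4. Report the three measures separately. With Upreti in both organs, expect peaks roughly 40% too high and troughs about a fifth too low on average. Reviewers need the trough error because troughs guide dosing.
5. Keep the gut curve the same in any comparison of liver profiles. Salem brings a maturing gut curve by default, so simply switching profiles changes two organs.
6. State the software version and both curves, so that the work can be reproduced.

A reviewer may ask why the adjustment works. The Upreti curve rises above adult levels in early childhood, and young children may really have more gut enzyme, although the few protein measurements point the other way. The extra enzyme may instead offset another model error, such as in hepatic clearance. The procedure is the same in either case. Present Upreti in both organs as a modelling adjustment, with the flat-gut run beside it.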